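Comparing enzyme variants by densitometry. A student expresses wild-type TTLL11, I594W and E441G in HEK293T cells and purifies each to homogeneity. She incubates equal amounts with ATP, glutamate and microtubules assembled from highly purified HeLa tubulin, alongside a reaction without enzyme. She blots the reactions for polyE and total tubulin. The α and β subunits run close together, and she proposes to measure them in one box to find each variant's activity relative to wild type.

A single box is appropriate if all the signal inside it belongs to tubulin. That condition fails in lysates of TTLL11-transfected HEK293T cells, where polyE also detects an unidentified substrate between α and β. Because that substrate remains modified by mutants that bind microtubules poorly, including it exaggerates their activity on tubulin.

In this example, however, the cells served only to produce the enzyme. Both enzyme and tubulin were purified before being mixed, so the reactions lack the other cellular proteins that could contribute such a band. The student's single box is sound, and she needs neither a special gel nor a separate antibody to position β.

She should confirm that her loads fall within the linear range, draw an identical box around the tubulin in each lane and subtract local background. Dividing polyE by total tubulin gives R, and relative activity is (R_variant − R_blank)/(R_wild-type − R_blank). The blank is the reaction without enzyme, which accounts for any glutamylation already on the tubulin. The result can be read directly as relative tubulin polyglutamylation under these reaction conditions.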